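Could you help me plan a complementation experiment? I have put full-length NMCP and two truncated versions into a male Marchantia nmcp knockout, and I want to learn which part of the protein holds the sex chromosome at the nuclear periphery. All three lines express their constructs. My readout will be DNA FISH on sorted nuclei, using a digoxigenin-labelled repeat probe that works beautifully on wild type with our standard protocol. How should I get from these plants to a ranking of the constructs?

Start by fixing every line in 0.1% formaldehyde, which is 62.5 µL of 16% stock in 10 mL. Fixation that suits wild type can erase the knockout's repeat signal. A partly rescued line might then show only its most normal nuclei and appear fully rescued.

The evidence for 0.1% is qualitative, so first pilot 0.1%, 0.3% and 1% on wild type, the knockout and all three construct lines. Use thirty minutes under vacuum at one temperature. Count the fraction of intact nuclei with any signal, including diffuse ones, and choose one concentration giving high, comparable detection and intact DAPI outlines throughout.

If a line stays blank, probe spreads fixed in 3:1 ethanol and acetic acid. Signal there shows that the target remains, so try less formaldehyde. Check that wild type stays compact and peripheral, and compare nuclear size and shape before and after hybridization.

Then rank the constructs by how closely edge distance and signal volume return to wild-type values in identically fixed samples, reporting each line's detection rate.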